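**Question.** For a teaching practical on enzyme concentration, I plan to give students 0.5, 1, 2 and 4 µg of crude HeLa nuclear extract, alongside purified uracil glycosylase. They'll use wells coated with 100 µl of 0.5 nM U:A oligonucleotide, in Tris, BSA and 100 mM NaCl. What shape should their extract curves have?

**Best answer.** Your series increases a whole mixture, so anything inhibitory rises along with the enzyme. That's why PCR on sheep nasal swabs can find more infected animals when the extracts are diluted.

In your wells, other nuclear proteins will probably coat the tiny amount of DNA. Expect a low curve that sinks above roughly 0.5 µg, beside excellent standards. Students would wrongly decide that the extract is inactive.

To get the rising line you want, include nonspecific competitor DNA from the outset, since BSA is no substitute. Use 1 µg/ml herring sperm DNA in every sample and standard. Calculated activity should then be proportional to extract through 4 µg, which you can confirm with one series before class.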